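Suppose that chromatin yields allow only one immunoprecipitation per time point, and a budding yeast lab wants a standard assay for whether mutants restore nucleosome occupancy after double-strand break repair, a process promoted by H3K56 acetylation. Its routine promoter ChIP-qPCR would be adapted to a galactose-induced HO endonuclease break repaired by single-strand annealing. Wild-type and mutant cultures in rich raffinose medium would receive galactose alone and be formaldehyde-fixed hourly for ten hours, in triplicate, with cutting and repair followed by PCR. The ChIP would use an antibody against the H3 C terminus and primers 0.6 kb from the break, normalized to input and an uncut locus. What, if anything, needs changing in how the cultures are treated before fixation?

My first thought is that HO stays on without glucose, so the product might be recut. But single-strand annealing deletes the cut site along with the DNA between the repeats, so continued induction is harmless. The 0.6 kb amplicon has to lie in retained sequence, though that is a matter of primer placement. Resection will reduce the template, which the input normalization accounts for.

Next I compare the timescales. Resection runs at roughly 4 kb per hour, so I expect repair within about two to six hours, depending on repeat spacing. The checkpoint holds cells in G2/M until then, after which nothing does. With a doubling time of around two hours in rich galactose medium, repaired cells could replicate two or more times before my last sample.

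Those late divisions would only spoil the assay if I relied on the last sample, so I should ask where in the series the answer lies. I am fixing cells every hour and following repair by PCR, which lets me read H3 recovery against the appearance of the product in each strain. Before a repaired cell can replicate the locus, it must switch off its checkpoint, finish mitosis and pass through G1. A mutant that fails to reassemble chromatin should therefore show repaired DNA with H3 still low, at a stage when wild type is regaining it. Later replication cannot alter samples that are already fixed.

The remaining link is the antibody. K56 acetylation promotes reassembly, and the mark may be removed once the histones are in place, but I am detecting the H3 C terminus. A deposited histone counts the same whether it keeps that acetyl group or loses it, so I have no modification to preserve before fixation.

Nothing needs changing in the treatment of the cultures. I would add galactose alone, fix hourly in triplicate as planned, and compare each strain's loss and recovery of H3 with its own cutting and repair curve.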